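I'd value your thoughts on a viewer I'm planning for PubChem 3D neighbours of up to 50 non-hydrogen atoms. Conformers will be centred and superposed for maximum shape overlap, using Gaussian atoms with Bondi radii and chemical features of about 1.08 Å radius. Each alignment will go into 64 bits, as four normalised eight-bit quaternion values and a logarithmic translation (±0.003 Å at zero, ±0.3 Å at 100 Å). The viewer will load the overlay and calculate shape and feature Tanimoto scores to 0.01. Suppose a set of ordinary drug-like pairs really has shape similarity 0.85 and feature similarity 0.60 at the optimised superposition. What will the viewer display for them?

Eight bits per quaternion component is the coarsest part of this, so let me see how far it moves an atom. Across −1 to 1, the step is about 0.008, with rounding error up to 0.004. After renormalising, that gives a rotation error of roughly half a degree, and about one degree at worst. An atom 5 Å from the centre moves around 0.04 Å, and one at the tip of a long molecule perhaps 0.1 Å.

What about the 0.3 Å translation error? That applies at 100 Å. Your conformers are centred, so their translations will usually be an ångström or two at most, where the error should be around a hundredth of an ångström.

Now I compare those shifts with the Gaussians. Carbon has a 1.7 Å radius, and shape overlap is at a maximum, so small displacements matter only at second order. I'd estimate a loss of around 0.001 or less. The features are narrower and are not necessarily at their own optimum, so they respond more, but a few hundredths of an ångström is still small against 1.08 Å. Their score should move by several thousandths, occasionally a hundredth or so, in either direction.

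So the viewer will display about 0.85 for shape and 0.60 for features, with some individual pairs differing in the last digit. The 64-bit encoding is adequate, and the overlays will look identical to the originals.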